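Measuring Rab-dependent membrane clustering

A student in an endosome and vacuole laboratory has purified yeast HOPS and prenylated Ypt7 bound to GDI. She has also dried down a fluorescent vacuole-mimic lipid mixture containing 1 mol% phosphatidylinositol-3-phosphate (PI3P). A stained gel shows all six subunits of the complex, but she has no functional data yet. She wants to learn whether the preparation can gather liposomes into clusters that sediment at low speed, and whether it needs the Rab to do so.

A hasty result would count everything in the pellet as Rab-dependent tethering, including liposomes that settle unaided or clump nonspecifically. Controls deal with both.

With the related yeast complex CORVET, the recipe itself could also mislead. CORVET needs about 10 mol% PI3P in a full dilinoleoyl vacuole-mimic background, and can look inactive at the customary 1–2 mol%. This student has HOPS, however, which tethers Ypt7-loaded liposomes of varied composition. Her mixture is suitable, and she can follow the ordinary procedure.

1. Hydrate the lipid film in assay buffer and extrude it to 100 nm. Set aside a portion to receive no Rab.
2. Add the Ypt7–GDI complex at one Rab per 1,000 lipids, with 1 mM GTP and 20 mM EDTA. Incubate for 30 minutes at 30 °C. The EDTA binds magnesium and so permits nucleotide exchange.
3. Add 25 mM magnesium chloride to stabilize the bound nucleotide.
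4. Incubate 0.17 mM lipid with HOPS, starting at 100 nM, for 10 minutes at 27 °C. In parallel, incubate Rab-loaded liposomes with buffer and Rab-free liposomes with HOPS.
5. Measure the fluorescence of each suspension, spin at 2,500 × g for 5 minutes, and measure an equal volume of supernatant.
6. Calculate the tethered fraction as 1 − (supernatant fluorescence / fluorescence before spinning).

A value reproducibly above both controls shows that the preparation tethers membranes through Ypt7. If the value stays near background, she should examine Rab loading and the condition of the complex, as she normally would. Nothing in this experiment calls for extra PI3P.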